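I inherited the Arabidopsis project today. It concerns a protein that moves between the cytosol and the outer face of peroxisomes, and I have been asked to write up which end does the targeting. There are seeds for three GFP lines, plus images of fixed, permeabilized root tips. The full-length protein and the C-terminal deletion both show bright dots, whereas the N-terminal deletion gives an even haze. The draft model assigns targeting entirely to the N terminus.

What would those dots look like if targeting were mostly lost? They might look just the same, provided permeabilization had drained away the unbound protein. The hazy line cannot vouch for the procedure, either. It might even target well in life and lose its bound pool during preparation. So I cannot yet judge either end.

I need the peroxisomal fraction in living roots. I'll choose lines with similar, near-native expression, introduce a red peroxisome marker, and add a free GFP line as my baseline. On the confocal, at growth temperature, I must record faint cytosol without clipping the dots.

I'll draw masks from the red channel by one rule. For each cell, I'll subtract background and take 100 times the summed GFP within the masks over the summed GFP in the whole cell. About 20–30 cells per construct, spread over independent lines, should allow a comparison with full length.

Other groups' experience with fixation is inconsistent, and roots may be unaffected. I'll check by viewing each line both ways before I touch the model.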